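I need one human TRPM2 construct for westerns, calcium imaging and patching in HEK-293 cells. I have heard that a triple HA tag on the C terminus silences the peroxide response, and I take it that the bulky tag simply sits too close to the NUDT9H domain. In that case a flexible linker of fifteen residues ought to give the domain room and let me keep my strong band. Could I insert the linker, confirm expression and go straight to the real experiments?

I should cut the tag to one HA copy, put a stop codon directly after it, and validate that construct against untagged TRPM2. That is the change known to bring back most of the H2O2 response.

My linker idea treats a guess as a mechanism. The two extra repeats are the main reason the response fails, and they probably disturb NUDT9H, which the human channel needs for gating. But whether their length, charge or conformation does the damage is unknown. A linker keeps both repeats and makes the tail longer still. Confirming expression would not tell me whether it had worked, since even the nearly unresponsive 3xHA channel has the right size and reaches the surface.

Here is what I need to do.

First, I will introduce the stop and sequence the construct to confirm that translation ends with the first epitope.

Second, I will transfect single-HA, untagged and mock cells on the same day, load them with Fura-2 and compare their responses to 10 mM H2O2. The mock cells give me the background, and the untagged channel shows how near to normal the rescue comes.

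Third, I will compare whole-cell current densities using one pipette solution throughout, for instance 0.2 mM ADP-ribose with 1 µM calcium. I expect robust currents from the single-HA channel. The triple-tagged one gives only small currents even at 0.6 mM. That is probably the tag's doing too, and patching it alongside the others would settle the point.

Fourth, I will check that I can see one HA copy on my western. If the band is weak, I will first try adjusting the antibody conditions or loading more lysate, without adding repeats.

A linker version would need all the same functional checks before I could trust it, so it saves me nothing. I am ordering the stop-codon primers.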